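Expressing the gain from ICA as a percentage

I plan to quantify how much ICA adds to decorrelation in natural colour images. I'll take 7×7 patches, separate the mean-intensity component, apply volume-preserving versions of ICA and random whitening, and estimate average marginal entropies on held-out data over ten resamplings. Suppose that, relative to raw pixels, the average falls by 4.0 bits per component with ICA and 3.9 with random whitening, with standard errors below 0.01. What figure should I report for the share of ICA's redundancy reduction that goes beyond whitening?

The percentage only makes sense if both entropy drops are true reductions in redundancy. Multi-information is the sum of the marginal entropies minus the joint entropy, and a volume-preserving transform leaves the joint entropy unchanged. Your drops therefore measure redundancy removed, and although differential entropies depend on intensity units, a common rescaling cancels from both differences.

One thing that could upset this is the mean-intensity component, which carries much of the variance. A 7×7 colour patch has 147 components. If the mean has roughly 7 or 8 bits more entropy than the others, omitting it would shift the average by about 0.05 bits. That would matter against a 0.1-bit gap if it happened for only one method, but you separate it identically for both. It cancels from the gap and could alter the 4-bit denominator by only about 1%.

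I also considered whether the entropies could hit a floor set by quantization or binning. If raw 8-bit pixels have roughly 7 bits of entropy, the transformed components retain about 3, equivalent to a standard deviation of around two grey levels. Even bins one grey level wide would add a bias of only a few hundredths of a bit at most, largely shared by the two methods, and you can bin the outputs more finely. Sampling error is similarly small, since the gap has a standard error below about 0.014 bits if the estimates are independent, making it at least seven standard errors wide.

Report (4.0 − 3.9)/4.0, or about 2.5%, with a standard error of no more than roughly 0.4 percentage points, calculated from the unrounded, paired resampling results. Give the absolute gain of 0.1 bits per component alongside it. Random whitening achieves about 97.5% of the reduction that ICA achieves relative to raw pixels, which is a share of the redundancy ICA removes, not of all the redundancy in the images.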